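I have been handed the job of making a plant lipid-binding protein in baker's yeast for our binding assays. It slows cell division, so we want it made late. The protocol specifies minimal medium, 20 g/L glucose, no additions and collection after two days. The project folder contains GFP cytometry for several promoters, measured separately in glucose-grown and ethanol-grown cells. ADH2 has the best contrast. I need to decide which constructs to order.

Ordering ADH2 from that contrast could leave me with healthy cells and hardly any protein. The folder describes growth on ethanol, whereas my cells will exhaust glucose first. After that transition in minimal medium, ADH2 may deliver only about a thirtieth as much.

SSA1 is my first candidate because its output rises through the transition and peaks around my two-day harvest. HXT7 peaks about a day earlier. I will integrate each ahead of GFP at one locus with one terminator, adding ADH2 and TEF1 for comparison.

I will use our medium buffered with 100 mM MES, track glucose and ethanol, and sample early, every four hours around depletion, and through to harvest. From 10,000 fresh cells, I will calculate N = FL / sqrt(FSC × SSC) using mean fluorescence, forward scatter and side scatter. Percent above background is 100 × (N / Nref − 1), where Nref comes from a parallel GFP-free culture.

I want little early expression and plenty late. SSA1 has only modest reporter evidence, so protein yield and growth with the best two promoters will decide.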